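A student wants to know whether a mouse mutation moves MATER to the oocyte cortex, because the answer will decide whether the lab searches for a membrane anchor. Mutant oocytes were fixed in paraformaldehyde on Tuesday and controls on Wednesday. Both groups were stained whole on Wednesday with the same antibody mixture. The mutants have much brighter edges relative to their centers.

Define R as mean cortical intensity divided by mean non-nuclear interior intensity in an unsaturated equatorial image.

An image reflects both the living distribution and whatever happened after fixation. We can therefore write R = B × A, where B is the biological ratio and A is the distortion from handling. For lattice proteins after paraformaldehyde, an overnight wait raises A, whether spent in primary antibody or in buffer beforehand.

It follows that R(mutant)/R(control) equals the biological difference only when A matches. Sharing antibody does not ensure this, because only the mutants waited. Delaying both groups could instead give both false rings. Nor is A known well enough to divide out, so it must be minimized.

Thus, fix fresh oocytes of each genotype, permeabilize and wash without pausing, apply primary for one hour at room temperature, and finish that day. Germinal vesicle controls should give R near one.

The effect is not consistent across laboratories, so check whether an overnight hold raises R in controls. Pursue an anchor only if mutant enrichment survives prompt staining and appears in sections.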